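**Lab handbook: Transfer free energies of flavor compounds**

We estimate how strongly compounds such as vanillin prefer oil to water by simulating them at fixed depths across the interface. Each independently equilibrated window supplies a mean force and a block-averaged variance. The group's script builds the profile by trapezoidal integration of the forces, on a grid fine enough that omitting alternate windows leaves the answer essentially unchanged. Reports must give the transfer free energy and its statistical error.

1. **Keep the block variances.** They fall short when used as the entire noise in a Gaussian process with a learned kernel. In that setting, mismatch can collapse the length scale, so the noise should be inferred too. Our script sums the forces directly and learns no kernel, so that failure cannot occur.
2. **Lengthen the blocks until each standard error levels off.** Short blocks remain correlated and make the force look more precise than it is.
3. **Calculate ΔG = Σᵢaᵢgᵢ.** Here gᵢ is the free energy gradient, the negative of the mean force on the solute. For uniform spacing h, the weight aᵢ is h at interior points and h/2 at the ends, because each end borders only one interval.
4. **Calculate the standard error as √(Σᵢaᵢ²sᵢ²).** Each sᵢ is a window's block standard error. The weighted variances add because the windows are independent.
5. **Report this as statistical uncertainty.** It needs no fitted noise term, but readers should know that it excludes force field error.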